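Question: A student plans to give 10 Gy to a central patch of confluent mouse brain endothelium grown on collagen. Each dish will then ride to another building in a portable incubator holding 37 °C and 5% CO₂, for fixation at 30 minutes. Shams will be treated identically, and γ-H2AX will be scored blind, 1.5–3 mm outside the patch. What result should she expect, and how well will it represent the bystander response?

Model answer: Cooling and pH drift on the journey are the usual concerns, but the portable incubator controls both.

It does not control motion, and this experiment measures communication through a fluid. Where each cell answers a messenger by secreting more, the message can travel beyond the reach of simple diffusion. Such a relay probably depends on an undisturbed layer of concentrated messenger at the cell surface, which agitation disperses.

The endothelial cells appear to relay through ATP release and calcium, with bystander hemichannels opening within five minutes, so the ride overlaps the signalling. She should expect a smaller excess of positive nuclei than in resting dishes, and might wrongly decide that little damage reaches this band. Subtracting shams removes any damage caused by travel, but cannot restore a signal that only irradiated cultures had.

Moving partly irradiated dishes can lower bystander damage millimetres away, although the evidence is too slight to say by how much. She should keep dishes warm where they are irradiated, leave the medium alone and fix them on the spot. If some must travel, she should also run stationary dishes, give each group its own shams, and fix all at 30 minutes. The stationary excess minus the transported excess across 1.5–3 mm estimates her loss.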